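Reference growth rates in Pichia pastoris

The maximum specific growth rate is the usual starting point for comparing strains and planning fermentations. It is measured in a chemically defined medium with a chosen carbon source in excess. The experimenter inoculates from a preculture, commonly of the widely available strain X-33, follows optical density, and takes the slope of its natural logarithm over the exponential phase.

Most workers first omit amino acids, since X-33 is marketed as wild type. Yet the ability to grow without a nutrient does not guarantee full speed. X-33 has a weakened histidine enzyme, His4 C557G, so this practice risks underestimating its maximum. Supply L-histidine during both preculture and measurement, beginning at 40 mg/L for dilute cultures and increasing it until a doubling leaves the rate unchanged. Where a true wild type is required, choose the ancestor Y-11430 (CBS7435), as no supplement reverses the more than 70 other mutations inherited through GS115.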